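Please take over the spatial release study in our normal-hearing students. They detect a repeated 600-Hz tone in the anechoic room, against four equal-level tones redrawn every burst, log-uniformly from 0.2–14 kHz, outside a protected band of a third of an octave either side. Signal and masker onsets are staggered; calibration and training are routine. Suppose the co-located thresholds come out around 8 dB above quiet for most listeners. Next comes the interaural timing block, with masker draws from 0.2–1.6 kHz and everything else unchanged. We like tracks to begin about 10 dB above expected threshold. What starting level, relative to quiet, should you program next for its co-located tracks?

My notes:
Carrying over 8 dB and adding ten would give me 18 dB above quiet, but that assumes narrowing the range leaves the masking alone. The protected band runs from about 476 to 756 Hz. Excluding it, the four tones currently occupy 5.5 octaves and will now occupy 2.3. Total power is unchanged, but density near the signal rises by nearly 4 dB, which would suggest starting at 22.

That correction only holds if listeners average over bursts, and with a repeated signal they can use whichever bursts are clearest. In the wide range, about a third of bursts have no masker within an octave of 600 Hz. In the narrow range, only about 3% are that clear. Likewise, bursts with nothing below the signal, and hence no upward spread of masking, fall from roughly 35% to 5%. The modest 8 dB may therefore depend on easy glimpses that are about to disappear. More tones will also fall close enough in pitch to be confused with the target, and that kind of masking can grow far faster than power.

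Would the protected band prevent this? It limits direct overlap in the auditory filter, but leaves neighbouring tones free to compete for attention. Staggered onsets and training should still help segregation, so I don't expect the enormous thresholds possible with synchronous maskers, but both benefits are already included in the 8 dB. Interaural timing offers no rescue on these particular tracks, because signal and maskers share a location.

My working estimate is a threshold around 25 dB above quiet, with wide differences between students. I am fairly confident that the rise will exceed 4 dB, but my figure could be 10 dB out either way. Starting somewhat high costs a few trials, while starting below threshold leaves people guessing at what to listen for. I'll program 35 dB above quiet, and check the first few listeners' opening trials for misses before fixing it for everyone.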